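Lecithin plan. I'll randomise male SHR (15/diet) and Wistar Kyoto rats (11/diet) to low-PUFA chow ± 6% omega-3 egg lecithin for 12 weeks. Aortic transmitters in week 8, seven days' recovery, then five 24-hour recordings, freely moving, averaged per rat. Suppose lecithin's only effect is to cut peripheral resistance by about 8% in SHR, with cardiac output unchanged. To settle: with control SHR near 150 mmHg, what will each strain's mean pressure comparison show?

I start from mean arterial pressure being cardiac output times peripheral resistance, plus a venous pressure small enough to ignore. With output unchanged, an 8% fall in resistance takes 150 mmHg to about 138. I would normally wonder about reflex or renal compensation, but the supposition already fixes both output and the net change in resistance, so there is nothing left to offset the fall.

I do wonder whether seven days is enough recovery from aortic surgery, particularly in stress-reactive SHR. Pressure and daily rhythms have usually largely settled by about a week, and both diet groups undergo the same operation. To hide the effect, residual stress would have to raise pressure by around 10 mmHg more in the lecithin rats than in their controls. A few mmHg shared by both groups is much more likely, and that leaves the difference essentially intact. The recordings will fall around weeks 9 to 10 if run consecutively, so I take the assumed effect to be present by then.

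Then I ask whether variation among SHR could swamp 12 mmHg. Telemetry measures mean pressure directly, without restraint or warming, and five full days of averaging removes much of the variation from activity and time of day. If I take a rough between-rat SD of 8 to 10 mmHg, 15 rats per diet gives a standard error for the difference of about 3 to 3.7 mmHg. The effect is then three to four standard errors. The SD would need to be around 16 mmHg to make detection a coin toss, which seems high for these averaged recordings.

I therefore expect lecithin-fed SHR to average about 138 mmHg against 150 in controls, a fall of roughly 12 mmHg that will very probably be statistically significant. The Wistar Kyoto groups should show no diet difference beyond sampling noise, with both at their usual level of roughly 100 to 115 mmHg.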